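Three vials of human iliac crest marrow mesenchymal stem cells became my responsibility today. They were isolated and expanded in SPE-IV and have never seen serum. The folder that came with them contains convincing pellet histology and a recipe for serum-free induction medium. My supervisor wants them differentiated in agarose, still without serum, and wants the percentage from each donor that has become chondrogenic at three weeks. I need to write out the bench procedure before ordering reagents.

The natural first move would be to wash away the SPE-IV and follow the pellet recipe. However, that recipe can fail to keep these cells alive for even ten days in agarose. Good pellets do not exclude this, and neither would healthy chondrocyte gels. My key decision is to keep 5% SPE-IV present throughout induction, which protects viability and leaves differentiation possible. Its active ingredient is unknown, so I will not gamble on ITS+ as a replacement.

1. I will prepare high-glucose DMEM containing 5% SPE-IV, 1% insulin-transferrin-selenium, 1 mM sodium pyruvate, 50 µg/mL ascorbate-2-phosphate, 100 nM dexamethasone, 1% penicillin/streptomycin, 50 ng/mL BMP-2 and 10 ng/mL TGF-β3.

2. I will suspend first-passage cells at 9 million per mL in 2% low-melting agarose and place 100 µL disks in 24-well plates. Extra disks from each donor will get medium lacking SPE-IV.

3. I will replace the medium on each of the first three days, and afterward at intervals of two to four days until day 21.

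4. Near day 10, I will examine intact disks from both media with a live/dead stain. Support for the supplement comes from a single laboratory, and the best dose is unsettled, so I need to see the benefit myself.

5. On day 21, I will digest each disk for one hour at 37°C in 500 µL of 100 U/mL agarase. I will apply a fixable viability dye, label surface integrin α10, then fix, permeabilize and label procollagen IIB for flow cytometry.

6. I will report the IIB-positive percentage of live cells. Total type II collagen would include the nonchondrogenic IIA form, while α10 alone would miss converted cells.

I should be prepared to exclude about half the released cells as dead. Extraction may cause that, so the intact disks remain my measure of survival. Missing matrix would not prove failure either, since the collagen may still be intracellular.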